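Calcofluor plates are meant to identify yeast mutants that have regained wall chitin, since the dye then hinders growth. I read that a moderate dose on rich medium catches strong restoration but misses partial restoration. Synthetic medium reveals it, possibly by raising chitin production. So a negative can simply mean "below what this test sees".

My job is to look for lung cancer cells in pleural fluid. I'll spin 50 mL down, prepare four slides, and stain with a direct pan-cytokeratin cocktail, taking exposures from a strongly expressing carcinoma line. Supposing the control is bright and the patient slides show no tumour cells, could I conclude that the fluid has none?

My control would vouch only for strong signals, and weaker ones can stay at background while it shines. Cytokeratin-poor tumour cells would be my partly restored yeast, and I might wrongly clear the sample.

In blood, direct cocktails can miss around 90% of these cells, because recognising many isoforms doesn't make scarce protein bright. For pleural slides I can only suspect this. I'll stain matched slides with unlabelled mouse IgG1 primaries and a bright IgG1-specific secondary, using IgG2a anti-CD45. Mesothelial cells also contain cytokeratin, so positives will need cytological review. Before trusting any negative, I'll require a spiked dim line to show up while a no-primary slide stays dark.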